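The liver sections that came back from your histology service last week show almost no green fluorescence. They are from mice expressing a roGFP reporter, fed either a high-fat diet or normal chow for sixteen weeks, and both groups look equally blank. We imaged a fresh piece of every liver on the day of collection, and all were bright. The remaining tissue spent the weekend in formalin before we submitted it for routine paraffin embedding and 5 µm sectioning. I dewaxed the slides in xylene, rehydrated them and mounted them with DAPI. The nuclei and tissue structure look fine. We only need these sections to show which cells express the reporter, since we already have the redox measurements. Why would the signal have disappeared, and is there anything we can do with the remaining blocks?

Paraffin processing almost certainly denatured the roGFP through solvents and hot wax, with the long fixation contributing. The protein should still be there, so stain sections from your blocks with an anti-GFP antibody, which recognizes roGFP.

1. Dewax, rehydrate and retrieve in pH 6 citrate at 95°C for 20 minutes. If staining is weak, try pH 9 Tris-EDTA.
2. Quench with 3% peroxide for 10 minutes, then block with serum.
3. Apply a paraffin-validated rabbit polyclonal anti-GFP overnight at 4°C, starting around 1:500.
4. Detect with HRP polymer and DAB, which avoids liver's autofluorescence and endogenous biotin.

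Include reporter-negative liver and a no-primary control. For native fluorescence next time, fix thin pieces in 4% paraformaldehyde for four hours, cryoprotect in 30% sucrose and cut frozen sections.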